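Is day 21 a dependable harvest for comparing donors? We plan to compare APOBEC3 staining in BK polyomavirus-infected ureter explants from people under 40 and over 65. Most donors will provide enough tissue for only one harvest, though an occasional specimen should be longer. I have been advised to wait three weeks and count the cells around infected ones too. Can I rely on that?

Most people would fix at day 14, once viral protein is widespread, and score infected cells. APOBEC3 is barely detectable then, so your comparison would say little. Day 21 gives far more, mainly in antigen-negative neighbours of extruding cells, which you should certainly count. It may not be the best day for every donor, and some explants show no extrusion.

Use one long specimen to stain infected and mock pieces from both days, with a positive control. If APOBEC3 around day 21 extrusion sites beats both day 14 and mock, adopt day 21 for both age groups.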